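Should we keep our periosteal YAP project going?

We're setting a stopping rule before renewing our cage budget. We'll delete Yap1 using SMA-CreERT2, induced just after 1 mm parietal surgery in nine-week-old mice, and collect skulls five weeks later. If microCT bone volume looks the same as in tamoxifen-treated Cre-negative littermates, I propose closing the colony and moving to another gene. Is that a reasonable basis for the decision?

Stopping on total volume risks abandoning a real phenotype, as pooled microCT can overlook losses confined to the sites your driver reaches. Those are the outer surface and leading edge. Around 60% of new bone grows on the dural side, largely unlabeled.

Keep both skull surfaces intact, section through the defect's middle, and outline new bone at those three locations separately. Compare genotypes at each. Continue if outer or edge bone falls meaningfully, and close the colony if the confidence intervals at both exclude a loss worth pursuing.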